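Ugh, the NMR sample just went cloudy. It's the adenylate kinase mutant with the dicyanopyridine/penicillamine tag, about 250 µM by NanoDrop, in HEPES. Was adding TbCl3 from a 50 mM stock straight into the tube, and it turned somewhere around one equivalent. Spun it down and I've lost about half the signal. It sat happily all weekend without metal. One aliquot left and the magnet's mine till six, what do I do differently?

Most likely you overshot, and Tb3+ aggregated the protein, which can happen with this tag even below one equivalent. The tag absorbs at 280 nm, so the NanoDrop can substantially overestimate your concentration. The 50 mM stock also creates a local excess and, if acidic, may have lowered the pH, so check the supernatant.

Recalculate the concentration of the last aliquot, adding 5400 M⁻¹ cm⁻¹ per tag to the protein's extinction coefficient, or run a quick Bradford, ideally against untagged protein. Dilute to about 100 µM in your HEPES, and make 2 mM TbCl3 in water. For 500 µL, each 5 µL is then 0.2 equivalents. Add one portion at a time in a microfuge tube, mixing immediately.

Record a short HSQC after each addition, halving the steps as the original peaks fade. Stop at about 0.6 equivalents, or sooner if the shifted peaks broaden or stop growing, or you see haze. Leftover unshifted peaks give you an approximate reference, provided exchange is slow.

While you prepare that, put the supernatant back in the magnet, as it may already give you usable shifts. Keep the pellet too, since a few millimolar EDTA may redissolve it for buffer exchange and reloading.

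If the new sample clouds well short of saturation, metal may be bridging tags on different molecules. Stop adding, dilute twofold and spend the time until six collecting on the partly loaded sample.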